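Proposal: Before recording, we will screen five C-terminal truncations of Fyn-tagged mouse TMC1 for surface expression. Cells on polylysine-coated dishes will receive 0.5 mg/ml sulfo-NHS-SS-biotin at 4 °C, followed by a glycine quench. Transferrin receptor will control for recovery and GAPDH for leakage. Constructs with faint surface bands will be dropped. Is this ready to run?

Review: Your rejection rule assumes that whatever is present can be labelled. Shielded sites give low readings regardless of abundance. In damaged mouse eggs recovering without microtubules, a DNA-break stain fades while breaks persist, probably because its enzyme cannot reach them.

Your reagent needs TMC1's extracellular lysines, which neither control tests, so you could reject properly delivered truncations.

Mouse TMC1 biotinylates weakly even at the plasma membrane, probably because those lysines are inaccessible. Please revise the screen. Fuse mCherry to each C terminus, coexpress EGFP-CAAX, and score thresholded Manders overlap in blinded confocal images, alongside surface-targeted and ER-retained parents. Verify the best by plasma membrane fractionation, normalised to Na/K-ATPase, and keep any that pass both tests.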